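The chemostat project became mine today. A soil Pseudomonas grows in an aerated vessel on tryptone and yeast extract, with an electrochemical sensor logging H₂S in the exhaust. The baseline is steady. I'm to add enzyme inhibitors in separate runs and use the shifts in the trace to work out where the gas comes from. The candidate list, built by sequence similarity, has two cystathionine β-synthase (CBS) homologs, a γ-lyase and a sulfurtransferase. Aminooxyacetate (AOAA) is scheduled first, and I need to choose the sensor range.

My first instinct is to put the baseline near full scale and watch it fall. But the exhaust carries only the sulfide left after the cells have used their share. Inhibiting a consumer will push the trace upward, just as it would darken a lead acetate strip.

1. I'll classify each candidate by its annotated reaction. This matters most, because apparent CBS homologs are often CysK and CysM, which use up sulfide in making cysteine from O-acetylserine.
2. I'll list each inhibitor's possible targets among both sources and sinks. Cysteine synthases depend on pyridoxal phosphate, so they are plausible AOAA targets. If that is what we have, and the γ-lyase stays active, I predict a climb. A rich feed doesn't let me assume the sink is idle.
3. I'll compare untreated runs with 50 μM AOAA, 7.5 mM propargylglycine for the γ-lyase, and 3 mM aspartate for the sulfurtransferase route. Even that small AOAA dose could raise the signal.
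4. I'll set the baseline low in the sensor's range, hold pH and airflow constant, and normalize to cell density. I'll confirm shifts by methylene blue and titrate whatever is active, remembering that more AOAA may also suppress the γ-lyase.
5. I'll request deletions and complemented strains for consumers as well as producers. If losing cysK raises output and restoring it reverses the rise, that supports a sink. AOAA should then barely move the mutant's trace if CysK is its target.
6. I'll revisit weak candidates with 10 mM cysteine once the main producer is deleted.

The evidence for an increase comes from a single species, without direct measurement of CysK inhibition, so these runs must establish its presence and size here. A real sulfide-producing CBS could send the trace down. My conclusions also won't cover anaerobic sulfite or thiosulfate reduction, which needs separate testing.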